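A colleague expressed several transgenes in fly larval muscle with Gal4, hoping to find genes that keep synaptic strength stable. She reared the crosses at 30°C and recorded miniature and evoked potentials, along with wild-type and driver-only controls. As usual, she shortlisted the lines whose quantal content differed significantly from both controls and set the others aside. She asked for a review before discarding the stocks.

These recordings come from a synapse under feedback. When the muscle responds less to each vesicle, the neuron releases more vesicles. A muscle driver can trigger this unaided: at 30°C, miniature potentials (mEPSPs) may be a third or more smaller and quantal content about half again as high, leaving evoked potentials (EPSPs) nearly normal.

The shortlist is therefore unsafe. A transgene that abolishes compensation can bring quantal content back to the wild-type level, and her rule would reject it despite its weak EPSPs. She should keep the stocks and proceed as follows.

1. Rear wild type, heterozygous driver controls and experimental larvae together at each temperature, preferably 25°C if expression suffices. Give RNAi driver controls a neutral hairpin.
2. Divide mean EPSP by mean mEPSP to obtain each junction's quantal content.
3. Compare driver with wild type to learn how much the baseline already compensates.
4. Judge each line against the driver control. Compare transgene-only larvae with wild type to detect leak or insertion effects.
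5. Divide quantal size and content by the driver values to obtain m and q. When m falls, q ≈ 1/m means full compensation, q between 1 and 1/m means partial compensation, and q ≤ 1 means none was added.
6. Revisit lines with driver-like minis and quantal content approaching wild type. They may have lost compensation or have lower baseline release.
7. Retest apparent failures at 25°C, because heat combined with receptor impairment can itself stop compensation. Confirm expression or knockdown, since cooling weakens Gal4. Show that a comparable receptor impairment is compensated under the same conditions, and check input resistance and bouton number, which heat can reduce.

The evidence comes from one laboratory and excludes RNAi and neuronal drivers, so she should establish the offset and temperature limit in her own stocks.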